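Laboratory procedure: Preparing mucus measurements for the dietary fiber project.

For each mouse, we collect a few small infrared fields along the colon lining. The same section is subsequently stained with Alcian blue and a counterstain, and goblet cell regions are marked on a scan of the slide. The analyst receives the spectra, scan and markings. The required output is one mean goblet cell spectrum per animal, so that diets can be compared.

Averages from misplaced fields describe the wrong cells, so register each field before extracting anything.

1. Open the uncorrected spectra and call pixels with low integrated absorbance background. After scattering correction, empty lumen can resemble tissue. If you cannot identify spectral background, the score below merely discourages landing on glass, and fields with holes need especially close inspection.

2. Sample the scan's glass color, remove it in optical density space, and call near-white pixels background. This stops a slide tint from passing as tissue. Check that pale mucus remains foreground.

3. Bring the images to equal pixel size, code background as 0, and group the remaining pixels by k-means. Eight spectral and ten color groups are reasonable starting values.

4. At each trial location, build the full joint frequency table. Record its mutual information (MI), the background–background fraction b, and the combined tissue–background fraction m, counting both directions.

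5. Keep the location that maximizes restricted mutual information:

   RMI = MI + m·log(1−α) + b·log(1 + αm/b).

   Work in bits with α = 0.25, treating the last term as zero when b = 0. Never skip this adjustment. True agreement between spectra and stain can be weak, and plain MI may prefer laying mucosa across empty lumen. Coding lumen as 0 does not tell MI that zeros should meet. The added terms do, while allowing any tissue group to match any other.

6. To save time when angle or scale also varies, begin with widely spaced transformations and repeatedly halve the intervals near the best ones, without altering the images. Self-registration of the field gives the peak width that sets each starting interval.

7. Require matching crypt outlines, small m, and a steady location when group counts change and α ranges from 0.2 to 0.4. Experience covers few tissue preparations, so these checks matter for our stain.

8. Transfer the markings and average the enclosed foreground spectra within each mouse, since animals are the units being compared.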